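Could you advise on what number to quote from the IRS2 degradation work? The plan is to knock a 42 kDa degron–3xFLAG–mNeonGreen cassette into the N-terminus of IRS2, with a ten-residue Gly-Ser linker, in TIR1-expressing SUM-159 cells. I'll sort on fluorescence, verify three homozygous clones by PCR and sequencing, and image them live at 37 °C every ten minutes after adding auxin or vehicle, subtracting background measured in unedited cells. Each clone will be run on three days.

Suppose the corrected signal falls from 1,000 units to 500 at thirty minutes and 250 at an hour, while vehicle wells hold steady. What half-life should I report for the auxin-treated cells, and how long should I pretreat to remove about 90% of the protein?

Once auxin enters the cell, TIR1 begins marking tagged IRS2 for the proteasome, which destroys the fluorophore along with the rest of the fusion. Your signal halves in each of two successive half-hours, so there is little sign of a lag or of a stable fluorescent remnant. The steady vehicle wells argue against bleaching.

The cell keeps making IRS2 meanwhile, and the newest molecules are briefly dark while mNeonGreen matures. Continued synthesis will eventually set a floor, but a floor above 10% should already be slowing the decline, and your numbers show no such bend.

I also considered whether the bulky tag, next to the PH and PTB domains, could hinder receptor engagement and subsequent PI3K recruitment. That deserves checking before you interpret signalling experiments, but it does not alter these numbers. Every IRS2 molecule in your homozygous clones carries the tag, and its removal is exactly what you are timing.

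Report a half-life of about 30 minutes for tagged IRS2 in auxin-treated cells, fitted from the full time course with the spread across clones. Removing 90% takes 3.3 half-lives, or about 100 minutes. Two hours is a convenient pretreatment and should leave roughly 6%. Since that extrapolates beyond the first hour, keep imaging to two hours, confirm the endpoint with an IRS2 blot, and keep auxin present through subsequent washes and assays so the protein does not recover.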